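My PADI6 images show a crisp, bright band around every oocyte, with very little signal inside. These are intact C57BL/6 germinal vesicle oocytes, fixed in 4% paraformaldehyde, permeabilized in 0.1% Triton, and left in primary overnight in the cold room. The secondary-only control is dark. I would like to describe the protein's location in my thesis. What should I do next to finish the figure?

Most people would first add detergent to drive antibody deeper, but this band survives that. It probably reflects the time spent after paraformaldehyde fixation, since even a night in plain buffer can make PADI6 appear cortical.

Start again with fresh oocytes. Fix, permeabilize, wash, and go straight into primary for one hour at room temperature, mounting that day. Cortex and interior should look about equally bright. Experience varies between labs, so verify the cause by delaying some cells overnight before the same short stain. Claim cortical enrichment only if sections show it too.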